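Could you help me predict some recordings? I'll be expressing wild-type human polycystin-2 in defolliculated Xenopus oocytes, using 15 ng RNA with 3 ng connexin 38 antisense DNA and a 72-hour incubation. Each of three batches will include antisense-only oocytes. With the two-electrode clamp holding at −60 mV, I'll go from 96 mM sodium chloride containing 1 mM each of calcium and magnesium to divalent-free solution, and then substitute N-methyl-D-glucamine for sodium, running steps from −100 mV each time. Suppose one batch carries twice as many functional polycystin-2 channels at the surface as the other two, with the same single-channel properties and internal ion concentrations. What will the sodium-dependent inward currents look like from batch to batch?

Polycystin-2 is a nonselective cation channel whose inward monovalent current is inhibited by extracellular calcium and magnesium. Removing them lets sodium enter at negative voltages, and replacing sodium with the much larger N-methyl-D-glucamine removes that inward current. The difference between those two solutions scales with channel number, open probability and single-channel current. Wild-type channels open infrequently, so expect modest currents.

Divalent removal also opens the oocyte's own conductances, notably connexin 38 hemichannels, which could pass for polycystin-2. However, three days with antisense should largely suppress those, and your antisense-only oocytes undergo the same solution changes, so they measure the remaining endogenous current and leak in each batch. Subtract their mean sodium-dependent current from that of the expressing oocytes in the same batch, and this background will not be credited to polycystin-2.

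In every batch, you should see little inward current with divalents present, an increase on removing them, and a fall with N-methyl-D-glucamine, accompanied by a negative shift in reversal potential. The sodium-dependent inward current will be largest at −100 mV and shrink with depolarisation.

Because single-channel properties and ion gradients are the same, the batch with twice as many functional channels should give about twice the background-corrected inward current at each negative voltage, while the other two should match. Raw currents will differ by somewhat less than twofold if background is similar. After normalisation, the three corrected current–voltage curves should overlap.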